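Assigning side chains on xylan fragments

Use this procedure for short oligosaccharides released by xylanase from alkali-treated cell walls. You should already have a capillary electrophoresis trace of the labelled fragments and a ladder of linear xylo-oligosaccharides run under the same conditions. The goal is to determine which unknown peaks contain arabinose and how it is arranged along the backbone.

1. List each candidate side chain's linkage, any cap, and especially its neighbours. Linkage alone overpredicts cleavage, because arabinose or glucuronic acid on an adjacent xylose can block GH62 despite prolonged digestion with excess enzyme.
2. Try your enzymes on known isolated and adjacent substitutions. Results are inconsistent across laboratories, and the isolated substrate also distinguishes resistance from a dead stock.
3. Incubate one portion of the unknown with GH62 and another with GH51. GH51 can release the crowded arabinose that GH62 leaves behind.
4. Compare both with an undigested portion, because branched fragments do not migrate by sugar count. Movement with both enzymes points to isolated arabinose, while movement with only GH51 points to crowding.
5. If neither works, try a GH3 xylosidase known to remove xylose caps, since arabinose may be capped or absent. Crowding might hinder this enzyme too.
6. Match the fully debranched product to a linear standard, and examine the original fragment by tandem mass spectrometry or NMR. Resistance proves neither position nor linkage.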